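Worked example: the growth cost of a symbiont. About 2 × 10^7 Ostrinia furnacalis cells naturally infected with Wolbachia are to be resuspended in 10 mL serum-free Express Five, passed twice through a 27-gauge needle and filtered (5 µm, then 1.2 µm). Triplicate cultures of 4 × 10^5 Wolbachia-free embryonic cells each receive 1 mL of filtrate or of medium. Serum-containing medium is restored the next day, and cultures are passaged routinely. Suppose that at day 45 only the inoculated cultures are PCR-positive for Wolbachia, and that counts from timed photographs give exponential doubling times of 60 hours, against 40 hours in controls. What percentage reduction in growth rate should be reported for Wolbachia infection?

Your controls received medium, so it is fair to ask what else arrived with the Wolbachia. Each inoculated culture got lysate from about two million donor cells, or five per recipient, which could well disturb growth for the first few days. By day 45, however, even a 60-hour doubling time allows about 18 doublings, with repeated medium changes along the way. Debris and soluble factors should have been diluted many thousandfold, far too much to sustain this slowdown. Both groups also had the same day without serum.

A donor virus is different, because it would pass the filters and could replicate. Insect lines can carry persistent viruses, but to explain your result one would have to be present in the donor, absent from the recipient and able to slow growth substantially for weeks. Nothing you describe points to that, whereas a sustained intracellular bacterial infection is a ready explanation. Curing a subculture with tetracycline, alongside treated controls, and seeing growth recover after withdrawal would strengthen the attribution. Likewise, leftover inoculum DNA is an unlikely explanation for a positive PCR after so much passaging.

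The exponential growth rate is ln 2 divided by the doubling time, giving 0.0173 per hour in controls and 0.0116 per hour in infected cultures. The reduction is therefore 1 − 40/60, so you should report about a 33% lower net growth rate in Wolbachia-infected cultures at day 45, relative to medium-treated controls. The 50% figure describes the increase in doubling time.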